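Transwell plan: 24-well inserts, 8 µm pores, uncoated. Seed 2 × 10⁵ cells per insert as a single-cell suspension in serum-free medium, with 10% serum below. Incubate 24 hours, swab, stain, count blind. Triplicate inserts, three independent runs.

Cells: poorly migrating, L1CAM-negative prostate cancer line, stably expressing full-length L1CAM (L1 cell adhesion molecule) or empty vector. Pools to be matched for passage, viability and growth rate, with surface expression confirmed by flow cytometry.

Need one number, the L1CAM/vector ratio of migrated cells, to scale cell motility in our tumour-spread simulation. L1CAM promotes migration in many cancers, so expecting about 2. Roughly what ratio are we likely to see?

The plan deals well with the usual confounders. Matched growth and viability limit differences in cell number, pools avoid clonal quirks, and flow cytometry confirms surface expression. If L1CAM doubles motility and cells cross independently, a ratio near 2 could follow.

Whether they will cross independently is less clear. A 24-well insert has about 0.33 cm² of membrane, while 2 × 10⁵ rounded cells, each about 15 µm across, have a combined footprint of 0.35 cm². They will therefore be touching as soon as they settle. L1CAM binds L1CAM on neighbouring cells, and an uncoated membrane with serum-free medium above offers little matrix to compete for attachment. The expressing cells thus have 24 hours to form clusters that pass poorly through 8 µm pores, while the vector cells lack this extra adhesion. Seeding a single-cell suspension does not prevent them from sticking together afterwards.

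L1CAM could still promote movement through integrins, helped by serum proteins adsorbing from below, but that gain would have to outweigh the added cohesion. A low count could then mean either that L1CAM does nothing for motility or that faster cells were held back in clumps. None of the listed controls separates these readings, and swabbing removes the evidence.

My expectation is therefore a ratio at or below 1, perhaps around 0.5, although the magnitude is a guess and the direction is not certain. Entering that number as motility could make the simulation slow down cells that are actually just stickier.

I would not use this transwell ratio as the scaling factor. Instead, track both pools by time-lapse imaging at sparse density on a matrix relevant to the simulated tissue, and use the ratio of their single-cell motility coefficients.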